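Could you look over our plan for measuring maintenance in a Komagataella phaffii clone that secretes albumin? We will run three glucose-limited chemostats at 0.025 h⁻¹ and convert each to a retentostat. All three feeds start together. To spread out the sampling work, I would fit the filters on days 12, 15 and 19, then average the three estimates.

Stagger the inoculations so that every vessel spends the same time in chemostat mode. In this yeast, about a week longer can nearly double subsequent maintenance and reduce viability, even after apparent steady state. Your vessels might therefore not be replicates.

Choose the three switch dates and start each feed 12 days beforehand, giving about seven volume changes (0.025 × 288 hours). Confirm steady state, switch on time, and report any late run separately. The safe limit is not established, so replicate two durations before accepting longer holds.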